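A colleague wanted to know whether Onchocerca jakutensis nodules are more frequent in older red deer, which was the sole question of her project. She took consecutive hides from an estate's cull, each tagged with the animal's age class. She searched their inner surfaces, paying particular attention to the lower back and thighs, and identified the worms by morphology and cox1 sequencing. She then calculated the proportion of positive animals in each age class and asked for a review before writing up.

The thing to check in work based on hides is whether skinning could have left the target behind. That happens with O. flexuosa, whose nodules lie mostly in the fascia of the back muscles and tend to stay with the meat. Claims about that species, about mixed infections or about which species dominates would need the carcasses as well.

Her question, however, concerns only O. jakutensis nodules. These adhere to the hide, so she examined the right material. Taking consecutive animals avoided selection for visible lumps, and identifying the worms meant that she did not have to infer species from location.

Her analysis can go ahead as it stands, with no return visit to the larder. For each age class, she should give the number of deer with a confirmed nodule, the number examined, and the proportion with a binomial 95% confidence interval. She can compare classes with a chi-squared test, or Fisher's exact test if expected counts are small, and describe the outcome as the prevalence of O. jakutensis nodules.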